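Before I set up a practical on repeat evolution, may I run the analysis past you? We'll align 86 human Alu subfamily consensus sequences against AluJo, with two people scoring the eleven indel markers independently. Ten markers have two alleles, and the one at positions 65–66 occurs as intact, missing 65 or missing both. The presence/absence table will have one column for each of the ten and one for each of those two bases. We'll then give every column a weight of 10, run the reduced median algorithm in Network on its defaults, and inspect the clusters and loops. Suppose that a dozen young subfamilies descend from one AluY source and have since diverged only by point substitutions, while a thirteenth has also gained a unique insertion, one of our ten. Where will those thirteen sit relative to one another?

Network sees only the table you give it. Subfamilies with identical rows are merged into one node, and links represent changes in the scored columns. Point substitutions never enter your table, so they cannot separate anything, however many have accumulated.

The dozen young subfamilies therefore all retain the indel profile of their AluY source. The thirteenth has the same row except in the column for its insertion. Because that insertion is unique, it cannot conflict with another column or create a loop.

I do pause over positions 65–66, because using two columns makes the loss of both bases two steps from intact, by way of the single deletion, although it could have been one independent event. Could that move these subfamilies relative to one another? They would have to differ at that site, and all thirteen inherited the same allele. The coding may affect links elsewhere in the network, but it adds no distance within this group.

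So the twelve will sit together in a single node, along with their AluY source if it is included and any other subfamily with that profile. If nodes are scaled by frequency, it will be a large circle. The thirteenth will be a tip joined directly to it by one mutational step, labelled with the insertion. Giving every column a weight of 10 makes that link's weighted length 10, but it still represents just one change.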